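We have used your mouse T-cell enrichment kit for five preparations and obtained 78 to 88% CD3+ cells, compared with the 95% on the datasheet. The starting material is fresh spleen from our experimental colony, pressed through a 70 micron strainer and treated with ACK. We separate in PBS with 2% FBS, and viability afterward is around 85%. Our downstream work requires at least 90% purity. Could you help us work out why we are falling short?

The likeliest cause is the condition of the starting suspension. Viability of 85% is low for freshly enriched T cells, and dead cells and debris carry through negative selection. First, reanalyze an existing run, gating on live, single, CD45-positive cells if those stains were included. If purity rises above 90%, the shortfall is mainly dead cells or residual erythroid material.

For the next preparation, skip ACK if your kit's protocol allows it, or limit it to about one minute and quench promptly. Dissociate gently, add 1 mM EDTA to your calcium- and magnesium-free PBS with 2% FBS, and filter again just before labeling. If you see clumps, treat with 100 µg/mL DNase I for 10 to 15 minutes in medium before moving into EDTA buffer.

The second possibility is the colony itself. Datasheet figures generally come from young, healthy wild-type mice, while mutant, aged or inflamed spleens can contain extra myeloid cells or erythroid precursors that overwhelm or escape the cocktail. Some lines, such as CD47 knockouts, can also have more immature NK cells lacking CD49b, CD11b and B220, the markers commonly used for NK removal. The third is too little reagent or incomplete capture, so count all nucleated cells, including dead ones, and follow the specified concentration, incubation times and magnet capacity.

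The quickest way to distinguish these is to run a young wild-type spleen beside one of yours, staining before and after separation for viability, CD45, CD3, CD19, CD11b, Ter119, CD71 and NK1.1 (NKp46 and CD122 in strains such as BALB/c). If both fall short, especially with leftover B cells, suspect the procedure or reagents. If only yours does, try 1.5 times the cocktail and beads. CD71-high, Ter119-low precursors and immature NK cells are unlikely to respond to that, so try an added depletion antibody, such as biotinylated anti-CD71 or anti-NK1.1, respectively, for a biotin-based kit. Anti-NK1.1 also removes NKT cells.

If you need 90% immediately, a second magnetic separation often adds several points at some cost in yield, with CD90.2 positive selection (which can retain NK cells) or sorting as the fallback. Should the wild-type control still fail, please send us the lot number and plots so we can investigate the kit.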